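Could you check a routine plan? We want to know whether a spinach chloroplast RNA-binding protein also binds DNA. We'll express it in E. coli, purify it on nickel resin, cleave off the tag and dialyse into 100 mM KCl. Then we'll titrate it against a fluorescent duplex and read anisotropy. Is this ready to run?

Most people would ask whether the tag interferes, but you're removing it. My concern is that a sample drawn from cells will enter a sensitive assay along with whatever clings to it. Such passengers often depress the response. In mass spectrometry of tiny peptide samples, detergent that apparently survives clean-up sharply cuts the number of peptides identified.

Your likely passenger is bacterial RNA, which could flatten the curve and make you dismiss a real DNA binder. It can stay with an RNA-binding protein even through boiling in SDS, SDS-PAGE and electro-elution, and mask DNA binding in gel shifts, probably by covering the binding surface. For your protein and readout, that's a suspicion to test.

Treat one portion with RNases A and T1, starting at 0.5 and 20 units per 500 ng for 30 minutes at 37°C, and titrate it beside a mock-treated portion. Include DNA with RNase alone, since RNase A can bind DNA. Before believing a flat curve, confirm that the treated protein is soluble and shows no RNA on stained agarose. If it precipitates or RNA remains, try anion exchange, or on-column urea washes with refolding.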